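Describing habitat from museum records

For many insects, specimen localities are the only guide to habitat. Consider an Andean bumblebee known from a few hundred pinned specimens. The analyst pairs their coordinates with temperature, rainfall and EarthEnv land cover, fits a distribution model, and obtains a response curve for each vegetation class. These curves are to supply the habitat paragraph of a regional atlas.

Map the largest class score in every pixel before interpreting the curves. Use all land classes, even those omitted from the model, and leave out open water. View this map alongside suitability, and compare specimen localities with background points.

Consensus scores cannot be read as percentage cover, because they also record how well the source maps agree. Where maps conflict, no class scores highly, and a bee collected there seems to shun everything. If suitable places have comparatively low maxima, describe their land cover as uncertain and claim neither avoidance nor a liking for edges.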